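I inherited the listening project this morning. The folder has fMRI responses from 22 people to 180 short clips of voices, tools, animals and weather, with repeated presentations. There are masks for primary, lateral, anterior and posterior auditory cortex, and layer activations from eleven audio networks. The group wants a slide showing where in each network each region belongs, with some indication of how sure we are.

If I rushed out one score with a tight bootstrap interval, I'd be passing off stability across people as certainty about the layer. Regression can downweight features that cortex lacks. Representational similarity analysis (RSA) keeps them all, so it may settle just as firmly on another layer. I have no grounds to call either correct, so I need both.

First I'll time-average activations and fit cross-validated ridge models from each layer to each voxel. The score is held-out r² divided by the product of the measured and predicted responses' reliabilities. Each person's region gets the median of its voxels' best layers.

For RSA, I'll calculate 1 − Pearson r between patterns for all clip pairs, in every layer and every person's region. The highest Spearman correlation picks the layer, which I'll score on held-out clips. Correlating each person's dissimilarities with everyone else's average gives the ceiling.

I'll drop networks that don't outpredict a spectrotemporal filterbank, convert the remaining winners to (index − 1)/(number of layers − 1), and average over people.

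Then comes the check that decides the slide. Across network-region pairs, I'll correlate regression depths with RSA depths. I'll also split the listeners into two groups of eleven and correlate each metric with itself. Poor agreement between groups means noise. Strong agreement between groups with much weaker agreement between metrics means the answer depends on the metric, and asking for more scans is unlikely to help. Evidence on the size of that gap is narrow, so I must measure ours.

I'll test regional differences with paired signed-rank tests across networks, once per metric, and check that permuting weights within layers removes the ordering.

The slide gets two panels of primary against non-primary depth, one dot per network. I'll name layers outright only where the metrics agree and tag the rest by metric. Perhaps only the regional order will survive. Even that wouldn't prove shared computation.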